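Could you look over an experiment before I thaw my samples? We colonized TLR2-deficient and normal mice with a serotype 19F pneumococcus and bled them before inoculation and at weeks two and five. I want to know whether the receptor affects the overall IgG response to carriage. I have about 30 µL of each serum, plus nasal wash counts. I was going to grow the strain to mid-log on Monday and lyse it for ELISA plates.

Add a second coating made from biofilms. That is how pneumococci grow during carriage, and the resulting antibodies generally recognize broth cells less well. With Monday's lysate alone, a real receptor effect could disappear.

Begin by testing your 19F strain in a crystal violet assay. If little adheres, bring in a strong biofilm former, because the benefit depends on it.

Next, seed a polystyrene dish at 1:100 in Todd-Hewitt broth plus 0.5% yeast extract. After 24 undisturbed hours at 37°C in 5% CO₂, rinse twice with PBS and recover the attached cells. Process these and your mid-log cells with the same lysis buffer, quantify by BCA, and coat each at 2 µg/mL overnight at 4°C.

Find an unsaturated dilution near 1:1,000 and put every bleed on both coatings, using the preinoculation samples as negatives. Compare genotypes on each, report individual background-corrected biofilm-to-broth ratios, and use your wash counts to check exposure.

The evidence covers few strains, so your paired plates will show how much this matters for yours. Accept a null result only after reading both.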